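Can a result be reproducible and still belong to the wrong molecule? In selections for self-cleaving DNA, the shortened product is cut from a gel. Carried-over salt lets some intact strands fold tightly and travel to the same place. Round after round the band strengthens, although those strands cleave nothing.

A protein of six subunits can similarly leave a sizing column at the volume expected for four, because shape and dissociation affect its passage. Repeating the run merely repeats the wrong count. Whenever different things share a position, repetition cannot distinguish them.

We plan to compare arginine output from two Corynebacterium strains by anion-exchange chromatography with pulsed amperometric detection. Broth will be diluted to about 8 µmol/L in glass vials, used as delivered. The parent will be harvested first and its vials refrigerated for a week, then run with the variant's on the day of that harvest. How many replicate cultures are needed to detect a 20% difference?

A power calculation assumes that the peak measures the same thing in both groups. But arginine is hardly retained, and its peak, like the gel band, takes in whatever travels alongside. Unwashed glass contributes about 0.6 µmol/L of apparent arginine when fresh and about 2.5 after a refrigerated week, probably through material leaving the surface.

The parent would thus gain nearly 2 µmol/L over the variant, more than the 1.6 being sought. A real improvement could vanish, and extra replicates would only make the error more precise.

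Settle the containers first. Use polypropylene throughout, and give both strains the same holding time. Inject water from each vial type, fresh and after that time, looking for added signal before supposing any adsorptive loss. Convert the blank peak to apparent arginine, b. For a bias below 5%, samples must exceed 20b, so here b must be under 0.4 µmol/L. Then estimate the variation between cultures and calculate the replicates.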